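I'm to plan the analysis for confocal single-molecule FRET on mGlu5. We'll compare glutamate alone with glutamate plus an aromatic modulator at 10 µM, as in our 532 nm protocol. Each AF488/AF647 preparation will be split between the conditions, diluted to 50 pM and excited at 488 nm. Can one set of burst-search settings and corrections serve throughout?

Uneven labeling would be most people's concern, but both conditions share each preparation.

Only one condition, however, contains a huge excess of a compound chosen under different illumination. Naming a channel after one emitter doesn't keep others out. In frozen leaves, photosystem II's emission trails into the band assigned to photosystem I and inflates estimates of energy transfer between them.

Here the intruder could be the modulator. If it adds donor-channel photons, FRET will read low and I might report a conformational change. For this compound that's only a suspicion, but there's a precedent in mGlu2. BINA works at 10 µM with green excitation yet raises background at 488 nm, probably by fluorescing. Dropping to 1 µM keeps bursts distinguishable and, with saturating glutamate, still gives full reorientation.

I can't borrow that dose for another receptor. I'll record protein-free blanks with and without modulator at working power, and keep 10 µM if they're clean. Otherwise I'll titrate to a dose that is dim yet saturating, or return to a redder donor if none exists. Only then will I fix the search settings, with separate background rates for each condition and channel.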